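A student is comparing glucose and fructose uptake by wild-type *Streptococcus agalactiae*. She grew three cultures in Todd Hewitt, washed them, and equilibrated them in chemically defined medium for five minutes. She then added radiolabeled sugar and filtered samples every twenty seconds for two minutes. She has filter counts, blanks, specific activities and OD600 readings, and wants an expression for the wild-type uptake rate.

Each filter collects the label accumulated by all the cells in the sample. If volume V contains biomass at concentration X, taking up sugar at rate q, the amount captured after time t is qXVt. With specific activity a, in counts per minute per mole, and background B, the signal is C = B + aqXVt. Hence q = slope/(aXV).

This represents the wild type provided that the population has kept its genotype. That assumption can fail after one to three overnights in defined medium, which can enrich mutants of the fatty acid synthesis repressor FabT. Growth experiments therefore call for Todd Hewitt starters, a late transfer and a *fabT* check.

Enrichment requires generations, however, and their number is at most the exposure time divided by the doubling time. Her cells spent seven minutes in defined medium. Even with a thirty-minute doubling time, that is under a quarter of a generation, far too little for a rare mutant to become common.

She can use the standard calculation without sequencing. She should fit the initial linear counts, convert OD to biomass, and compare q between sugars within each culture.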